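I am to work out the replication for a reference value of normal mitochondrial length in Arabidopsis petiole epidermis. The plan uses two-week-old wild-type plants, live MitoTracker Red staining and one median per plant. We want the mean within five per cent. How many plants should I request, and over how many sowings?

Counting organelles as independent replicates would be the usual worry, but each plant contributes just one median. What bothers me is that every replicate gets the same probe while alive. If labelling shifts the quantity, averaging merely sharpens the shifted value. In yeast, a tagged tracer fragment can reproducibly conceal a mutation's effect on prion aggregate size, however often the comparison is run. With our dye, I could obtain a narrow interval around a length that is too great.

MitoTracker Red can make Arabidopsis mitochondria look larger and more elongated than genetic markers do, although the reason is unsettled. It can show a strong treatment effect, but cannot be assumed to give native length. I will pilot unstained matrix-reporter plants across several sowings, with matched light history, and calculate numbers from their variation. I will reserve some microscope time to confirm the value with an outer membrane reporter.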